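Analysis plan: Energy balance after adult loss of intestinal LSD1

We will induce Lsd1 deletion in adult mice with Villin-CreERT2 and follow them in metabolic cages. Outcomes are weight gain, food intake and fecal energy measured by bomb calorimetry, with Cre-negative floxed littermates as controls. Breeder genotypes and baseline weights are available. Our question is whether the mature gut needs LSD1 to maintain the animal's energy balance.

We will establish that this driver deletes throughout the epithelium before breeding the main cohort. Spared crypts could maintain absorption and hide a deficit, and a deletion PCR cannot exclude them. Villin drivers differ: constitutive Tg(Vil1-cre)20Syr can leave up to about two-fifths of the epithelium LSD1-positive in healthy-looking mice.

1. Pilot mice of both genotypes will receive 2 mg of tamoxifen by gavage on five consecutive days.
2. Duodenal, jejunal, ileal and colonic Swiss rolls will be stained for LSD1, with stroma as the positive control.
3. Escape, defined as positive crypts over scored crypts, must be near zero for every segment and knockout. Repeated patches will prompt a driver change.
4. The main cohort will be dosed identically, assessed after at least four weeks to let existing Paneth cells disappear, and rescored at necropsy.

Conclusions will cover adult loss only. Lifelong loss, which more often causes diarrhea, would require validated JAX 021504 mice. Because masking is unproven and reports from other groups are mixed, we will also plot each outcome against escape.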